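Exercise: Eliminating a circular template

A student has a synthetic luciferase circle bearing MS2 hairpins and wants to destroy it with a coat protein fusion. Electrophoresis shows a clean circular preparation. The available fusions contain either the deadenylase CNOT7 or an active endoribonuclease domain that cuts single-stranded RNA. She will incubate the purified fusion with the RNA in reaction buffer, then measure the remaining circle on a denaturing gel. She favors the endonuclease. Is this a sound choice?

Yes, it is. Substrate preference becomes misleading when the aim is to repress a circle inside mammalian cells. There, tethered CNOT7 can strongly reduce protein output even without catalytic activity, possibly by recruiting other machinery. This reaction contains only purified protein, RNA and buffer, so there are no partners to recruit and no translation to repress. The enzyme must cut the RNA itself, and a deadenylase needs a free 3′ end. She should use the endonuclease and follow loss of the circular band beside a sample incubated without enzyme.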